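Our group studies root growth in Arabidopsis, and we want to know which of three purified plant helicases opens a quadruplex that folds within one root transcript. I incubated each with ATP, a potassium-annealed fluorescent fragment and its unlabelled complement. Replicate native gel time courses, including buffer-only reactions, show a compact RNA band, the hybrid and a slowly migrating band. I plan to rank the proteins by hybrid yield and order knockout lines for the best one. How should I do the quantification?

Rank the proteins by how much they deplete the intramolecular fold. Your slow band could contain quadruplexes built from several RNA molecules, and these produce the same hybrid when dismantled. A protein acting only on them could top your ranking without opening the structure you care about. Subtracting the buffer reaction leaves that error in place, and dropping the slow band from the denominator inflates the yield further.

First, identify the species against folded fragment alone, a preformed hybrid and fragment annealed in lithium. The intramolecular form, M, usually leads, followed by hybrid, D, and the intermolecular form, H. Expect H to be present without protein and reduced in lithium.

Next, total all RNA signal in each lane, including starting samples and controls. Divide M, D and H by that total to get m, d and h. Plot the three against time for each protein and for buffer.

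The score that matters is 1 − m(t)/m(0). Work it out for every replicate, and do the same for h. A candidate qualifies only if m falls reproducibly and by more than in buffer. One that leaves m unchanged has no detectable intramolecular activity, whatever its hybrid yield.

Then fit each falling fraction to c + A·exp(−kt), recording the apparent rate k and the starting fraction. Check how much of the rise in d comes from m and how much from h, and whose timing it follows. For any protein that leaves m flat, try a weaker, two-tetrad quadruplex to confirm that the preparation works.

Selective opening of the intermolecular form has little evidence behind it as a general rule, and your plant enzymes may open both. The separate curves will tell you. Before discarding a candidate, remember that brief openings can escape capture, and that exchange between the folded forms would leave you seeing only net losses.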